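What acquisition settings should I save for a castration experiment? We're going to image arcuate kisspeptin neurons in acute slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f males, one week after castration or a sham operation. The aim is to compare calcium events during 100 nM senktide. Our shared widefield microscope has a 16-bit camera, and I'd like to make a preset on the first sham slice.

Don't base the preset on shams alone. Your castrated slices will be severalfold brighter before you add anything, despite the CAG promoter and apparently similar GCaMP6f protein. They also give bigger senktide responses, so a sham preset risks cutting off the peaks.

Run two or three mice of each kind at a common setting that doesn't saturate at rest. Compare the quiet periods after background subtraction, then give senktide and check for maxed-out pixels. Save a universal preset only if the castrated responses fit and the shams are well above the noise.

If you can't get both, save just exposure and gain. Set the light slice by slice to give matching baseline histograms, with 90% of pixels below 20,000 counts. For castrated tissue, start at about a third of the sham illumination and be ready to go much lower.

Since the light doses will differ, keep a record of power and compare bleaching. If you want resting brightness as a result, take a snapshot of each slice at one nonsaturating setting too. Then score events as (F − F0)/F0, using resting fluorescence for F0.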